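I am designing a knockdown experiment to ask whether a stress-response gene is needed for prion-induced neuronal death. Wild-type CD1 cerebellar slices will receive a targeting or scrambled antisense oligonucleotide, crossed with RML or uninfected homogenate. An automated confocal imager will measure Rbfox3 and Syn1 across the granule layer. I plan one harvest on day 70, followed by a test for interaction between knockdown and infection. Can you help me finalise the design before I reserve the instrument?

Keep the four groups, but change the date. Your interaction test asks whether knockdown shrinks the loss caused by infection, and on day 70 there is no detectable loss to shrink. RML reaches its plateau in these slices near day 77, while Rbfox3 and Syn1 fall measurably only around day 140. An early null result could make you discard a gene that matters.

Is day 140 merely when a slow decline becomes visible, or when ageing tissue turns vulnerable? Either could be so, but my money is on a real lag, with prions building up at their live-mouse rate and neurons deteriorating weeks after the peak load is reached. I would not count on automated imaging to bring the date forward.

1. Titrate the inoculum, and pilot that dose in two preparations. Include untreated infected slices, age-matched slices given uninfected homogenate, and infected slices given a known anti-prion compound.
2. Image on days 84, 112, 140 and 168, using the same instrument and thresholds you intend for the main experiment. Record each marker's stained area in the granule layer, with one value per slice.
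3. Identify when infection lowers the signal and whether the compound rescues it. Neither Iba1, which rises later, nor Gfap, which does not respond, can substitute for this.
4. Check in spare slices that knockdown lasts through the late harvests.
5. Provisionally put most experimental replicates at days 140 and 168, with day 168 primary. Prepare a backup batch, and allow 72 mL of medium per insert for 24 weeks of three 1 mL feeds weekly.
6. Calculate uninfected minus infected area for each oligonucleotide. Protection appears as a smaller gap with knockdown, provided knockdown has not itself depleted the uninfected slices.

Release the day 70 booking, run the pilot, and interpret the interaction only where the scrambled group shows clear loss from infection.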